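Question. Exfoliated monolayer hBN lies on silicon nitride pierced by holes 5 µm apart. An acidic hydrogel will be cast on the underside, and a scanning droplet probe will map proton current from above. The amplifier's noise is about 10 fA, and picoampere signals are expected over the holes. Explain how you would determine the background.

Model answer. Amplifier noise is no obstacle, being about a hundredth of a picoampere.

The natural reference is crystal resting on solid material, but that same sheet also covers openings. Wherever a permeable sheet lifts from its support, whatever crosses it may move sideways to an outlet, so a blocked position need not be an isolated one.

Here the lifted parts would be wrinkles, and the outlets gel-filled holes. With polymer electrolyte backing, such wrinkles can conduct over intact substrate, probably through trapped water. The evidence is thin, and for this gel it is only a suspicion. If it holds, averaging all supported pixels would overstate the background and understate transport.

I would therefore trace wrinkles before calling any area blank. After casting, I would record height and adhesion by atomic force microscopy, including neighbouring holes, and look for ridges a few nanometres high. The background would come from flat supported crystal away from ridges and rims. Overlaying the current map, I would count lines following a ridge to a hole as likely transport, and investigate unconnected activity for leakage.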